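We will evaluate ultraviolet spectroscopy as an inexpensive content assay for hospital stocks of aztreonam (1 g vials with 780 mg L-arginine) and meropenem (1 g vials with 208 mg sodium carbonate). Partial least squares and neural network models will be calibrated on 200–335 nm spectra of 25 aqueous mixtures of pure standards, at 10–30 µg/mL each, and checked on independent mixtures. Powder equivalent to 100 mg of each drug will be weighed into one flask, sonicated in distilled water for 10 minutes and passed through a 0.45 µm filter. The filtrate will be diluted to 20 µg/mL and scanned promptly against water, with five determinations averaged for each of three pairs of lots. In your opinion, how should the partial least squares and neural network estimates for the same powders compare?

The natural expectation is that the two estimates will agree closely. Dilute mixtures of these drugs should obey Beer's law, so the relation between spectrum and concentration is essentially linear. Partial least squares captures that directly, and a properly trained network should learn nearly the same relation. The target of 20 µg/mL is at the centre of the calibration, where both should perform best.

The excipients could upset this, since neither model has seen them. To separate the estimates substantially, they would need to change the spectrum enough for the models to extrapolate differently. After dilution there will be about 16 µg/mL arginine, or 90 µM, and about 4 µg/mL sodium carbonate, or 40 µM. Carbonate absorbs negligibly at that level. Arginine has no aromatic chromophore and contributes appreciably only below about 220 nm, where the drugs also absorb strongly. Both bases mainly neutralise the acidic drugs, and prompt scanning leaves little time for hydrolysis. Most of the informative spectrum should therefore resemble that of the standards.

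Both models also receive exactly the same scans. A modest contribution from arginine at the short-wavelength end, or from a difference in pH, should tend to move their estimates in the same direction. Weighing, dilution and filtration errors are shared entirely. Such effects bear on closeness to the true content much more than on the comparison asked about, which is why accuracy is assessed separately by recovery from spiked powder.

I therefore expect the straightforward reading to hold. The two methods should give similar contents for each drug in all three pairs of lots, probably within a few percent of each other as a rough estimate, with no meaningful advantage for the network. Report the paired differences with their confidence intervals. Given comparable validation errors, partial least squares is the sensible routine choice because it is simpler to maintain.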